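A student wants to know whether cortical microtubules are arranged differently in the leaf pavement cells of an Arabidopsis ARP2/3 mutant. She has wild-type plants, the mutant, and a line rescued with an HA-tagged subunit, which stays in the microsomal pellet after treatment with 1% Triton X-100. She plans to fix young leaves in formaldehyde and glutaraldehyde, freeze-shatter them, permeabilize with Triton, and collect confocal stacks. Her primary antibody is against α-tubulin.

**1. When does aldehyde fixation followed by detergent give a misleading picture in these cells?**

It can mislead when the molecule being stained is ARP2/3 itself, and possibly when it is another peripherally attached complex. ARP2/3 can wash out of aldehyde-fixed cells even though it resists Triton in microsomes. Staining it calls for the amine-to-thiol crosslinker MBS, applied before and during aldehyde fixation.

**2. Does that concern apply to her experiment?**

No. Her antibody detects tubulin, and the tagged line serves only as a genetic control. Formaldehyde with glutaraldehyde routinely holds cortical microtubules in place through detergent treatment. Any ARP2/3 lost after fixation takes none of her signal with it, so she should use the ordinary fixation she planned.

**3. How should she carry it out?**

She should work at room temperature unless a step says otherwise.

1. Prepare PEM buffer from 100 mM PIPES, 10 mM EGTA and 4 mM MgCl₂ at pH 6.9.
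2. Fix leaves of matched age for one hour in PEM with 2% fresh formaldehyde, 0.5% glutaraldehyde and 0.05% Triton.
3. Wash twice for 10 minutes in PEM with 0.05% Triton.
4. Blot the leaves, freeze them between slides in liquid nitrogen, and shatter them between cold blocks.
5. Permeabilize for one hour in PBS with 0.1% Triton.
6. Wash twice for five minutes in PBS with 0.05% Triton and 50 mM glycine.
7. Incubate with anti-tubulin in that buffer overnight at 4°C.
8. Wash, incubate with a fluorescent secondary antibody, wash again, and mount.
9. Image all three genotypes at the same settings, including a sample without primary antibody to show background.

She should score only cracked cells, because antibodies cannot enter intact ones, and compare microtubule orientation using individual plants as replicates.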